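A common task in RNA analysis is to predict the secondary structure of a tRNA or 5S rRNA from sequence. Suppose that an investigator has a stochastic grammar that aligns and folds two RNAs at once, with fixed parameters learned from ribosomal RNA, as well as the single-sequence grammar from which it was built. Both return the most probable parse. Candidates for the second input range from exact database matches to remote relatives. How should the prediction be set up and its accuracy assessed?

Use a homolog of about 55–80% identity as the partner, and fold the target alone if every available partner is identical to it. A homolog in this range improves both sensitivity and positive predictive value (PPV) by about 20 percentage points over single-sequence folding. Sensitivity benefits across roughly 40–90% identity, but gains little or nothing above 90% or below 25%.

An exact match looks like a harmless choice, because one might expect it to reproduce the single-sequence result. In fact, the pair grammar overcalls when these RNAs are aligned to themselves. It proposes about six pairs for every five proposed by its parent, and gets no more of them right in total. PPV therefore declines by roughly 10 points while sensitivity barely moves.

To assess accuracy, proceed as follows.

1. Train both grammars on one set of structures, and evaluate the target sequence only.

2. Sum the correct pairs (C), reference pairs (R) and predicted pairs (P) over all targets.

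3. Report sensitivity, C/R, and PPV, C/P, as separate figures. Their ratio, sensitivity/PPV, equals P/R, the number of pairs predicted per reference pair. A report of sensitivity alone conceals overcalling.

The effect is known in a grammar without stacking or explicit loop lengths, and has not been established for longer RNAs or thermodynamic methods. To test a particular model, take RNAs of known structure and fold each one both alone and against itself. Bootstrap the two measures by resampling targets with replacement and recalculating the pooled values.

If PPV is the only measure to decline, the model overcalls and identical partners should be excluded. If both hold up, the test shows no such bias and work can proceed. If sensitivity drops steeply, examine the implementation. When the test cannot be run, exclude identical partners, and give each target a moderately diverged homolog whenever one can be found.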